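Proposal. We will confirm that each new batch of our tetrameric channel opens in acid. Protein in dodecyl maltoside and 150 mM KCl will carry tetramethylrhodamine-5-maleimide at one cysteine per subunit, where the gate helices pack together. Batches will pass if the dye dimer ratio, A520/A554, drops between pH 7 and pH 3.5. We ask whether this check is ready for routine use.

Review. The acceptance rule assumes that probes held nearest each other pair best. With very short attachments, however, tight packing can lock neighbours at unsuitable angles, and loosening can let them meet properly.

That is probably why this nearly linkerless rhodamine can form more dimers at an open gate than at a closed one. The evidence covers only one site, but yours is of that kind, so you risk rejecting exactly the batches that work.

Please revise the test to allow for stacking depending on orientation as well as proximity. Label portions at 0.1 and 0.5 dye per subunit. Require acid to raise anisotropy in the heavy portion, as separation weakens dye-to-dye energy transfer, while the sparse portion stays nearly steady. Verify that mean lifetime is unchanged throughout. The absorbance ratio can then serve as a quick state marker, with its passing direction set from a batch known to open.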